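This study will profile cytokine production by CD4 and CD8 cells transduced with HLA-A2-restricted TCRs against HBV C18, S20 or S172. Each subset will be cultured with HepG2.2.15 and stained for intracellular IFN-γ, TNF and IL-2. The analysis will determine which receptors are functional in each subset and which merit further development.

Conventionally, receptors giving only background cytokine would be scored as nonfunctional. That can discard useful ones: some S172 TCRs activate neither subset on HepG2.2.15, yet not all of these lack antiviral activity. Responses to C18 or S20 do not validate such negatives.

We will therefore also test both subsets on HLA-A2-expressing HeLa, with and without the relevant antigen gene, and report profiles separately by target. Exclusion for nonrecognition will require failure throughout, including on cells known to present the epitope. Any antigen-specific response will qualify a receptor for confirmation on infected liver cells.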